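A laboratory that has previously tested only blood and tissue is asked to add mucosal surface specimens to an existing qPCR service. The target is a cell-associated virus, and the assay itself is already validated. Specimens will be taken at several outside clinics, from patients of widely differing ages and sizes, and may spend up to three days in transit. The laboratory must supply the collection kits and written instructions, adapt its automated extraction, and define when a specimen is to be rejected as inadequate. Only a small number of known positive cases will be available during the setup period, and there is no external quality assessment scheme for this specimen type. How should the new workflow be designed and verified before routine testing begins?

Design it around cell recovery, measured by a single-copy host gene. Supply flocked swabs in standard and minitip sizes, a stabilising medium compatible with your extractor, and illustrated instructions specifying site, pressure and rotations. Stiffer brushes need not yield more DNA, since fit and cell release also matter, so compare any alternative device on paired specimens from your intended site. Vortex and extract without discarding cells, adding an inhibition control.

Verify using infected cells loaded onto swabs in negative mucosal matrix. Confirm detection in at least 19 of 20 replicates at the claimed limit, stability for four days at transit temperature extremes, and absence of carryover. Save the known positives for paired comparison with established specimens.

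Pilot 20 to 30 collections per size group across clinics, then set the host threshold from these and the cell input needed for detection. Reject leaking, mislabelled or overdue specimens, and report low-cell negatives as inadequate. Exchange blinded samples with another laboratory twice yearly, and track inadequacy by clinic and age.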